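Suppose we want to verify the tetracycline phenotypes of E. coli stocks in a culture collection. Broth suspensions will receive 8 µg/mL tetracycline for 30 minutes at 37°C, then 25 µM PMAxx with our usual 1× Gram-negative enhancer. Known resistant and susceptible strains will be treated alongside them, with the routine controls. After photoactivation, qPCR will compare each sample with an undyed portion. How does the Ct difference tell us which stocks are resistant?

Let each portion contain N target copies, of which a fraction f remains amplifiable after staining. Assume equal DNA recovery and perfect doubling each cycle. Reaching a threshold of T copies then takes log2(T/N) cycles without dye and log2(T/(fN)) cycles with it. Subtracting gives:

ΔCt = Ct with dye − Ct without dye = −log2(f).

This separates phenotypes only when f stays high in exposed resistant cells and falls in exposed susceptible ones. After ampicillin, enhancer breaks the first requirement by silencing resistant cells too, so that drug calls for dye alone. After tetracycline, omitting enhancer breaks the second, because susceptible cells keep their signal. Live and heat-killed controls test neither requirement, which is why both exposed reference strains belong in every run.

Here tetracycline is the only drug, so the usual enhancer is just what is needed. Resistant cells give a ΔCt near the live control's, and each tenfold fall in f adds about 3.3 cycles. Proceed as planned, reading live-like values as presumptive resistance and larger values, like the susceptible reference's, as presumptive susceptibility.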